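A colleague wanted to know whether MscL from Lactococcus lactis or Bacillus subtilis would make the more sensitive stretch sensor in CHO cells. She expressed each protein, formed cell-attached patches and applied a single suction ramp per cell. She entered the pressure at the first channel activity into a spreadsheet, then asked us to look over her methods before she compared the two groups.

One ramp per cell cannot settle which protein is more sensitive. A fresh patch often gives only a burst of small events, probably because the cytoskeleton limits membrane stretch. These partial responses can begin at similar pressures even when channels differ considerably. With repeated suction they often give way to full responses, which are larger, quieter and end abruptly on release.

She should record again with matched pipettes, starting with about ten evenly spaced ramps per patch. For 6–10 MΩ tips, each should continue through any flickers to about 150 mmHg. After discarding sweeps that fail to recover, she should sort the rest by shape with protein and pressure concealed. Onset pressures are then averaged by class within each patch, and the proteins are compared on one full-response mean per cell. Partial thresholds, cycles to conversion and unconverted patches are reported separately.

Support for this approach is limited and comes from neurons. She should confirm that her full thresholds level off and match excised patches, and that reporter-only CHO cells give no comparable current.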